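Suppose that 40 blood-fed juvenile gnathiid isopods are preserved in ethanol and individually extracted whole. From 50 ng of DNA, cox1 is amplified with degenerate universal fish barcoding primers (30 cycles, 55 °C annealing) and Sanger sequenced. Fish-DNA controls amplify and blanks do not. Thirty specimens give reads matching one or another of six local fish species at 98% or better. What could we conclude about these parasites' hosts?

My first thought is that a whole extract contains isopod DNA as well as the meal, so degenerate primers might amplify the parasite's own cox1. That would give me crustacean sequences or unreadable traces, though, rather than 98% matches to fish. An engorged juvenile carries a large meal for its size, and fish red cells are nucleated and retain mitochondria, so there should be ample template. Competition or digestion could explain the ten failures without undermining the thirty successes.

Could the fish DNA have come from mucus on the cuticle or from shared ethanol? Extraction blanks wouldn't necessarily reveal that. However, surface traces would have to outcompete a gut full of blood to dominate a Sanger read after only 30 cycles. That seems unlikely, and recovering six different species argues against a single contaminating source.

I also wonder about mixed meals. Gnathiids generally feed once in each juvenile stage, then detach to digest and moult, so one host should dominate each specimen. Traces of an earlier or interrupted meal could go unseen, but wouldn't make the dominant identification wrong.

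I would conclude that these thirty juveniles had recently fed on the fishes identified, so the sampled gnathiids collectively use at least six local host species, provided cox1 separates each from its close local relatives. The other ten have unidentified hosts. I would treat the list as a minimum, and I would need fish abundances to infer preference, or parasite identifications to say that any one gnathiid species is a generalist.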